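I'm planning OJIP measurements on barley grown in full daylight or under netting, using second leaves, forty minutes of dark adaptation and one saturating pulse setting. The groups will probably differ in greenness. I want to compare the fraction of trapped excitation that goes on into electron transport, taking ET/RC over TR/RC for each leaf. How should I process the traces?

Unequal signal strength from greener leaves is the obvious concern, but your fraction uses normalised fluorescence, so overall brightness drops out.

Both fluxes do rest on a quantity that is assumed and never measured, and mistakes in such quantities get passed to the outputs. The JIP-test assumes that no excitation travels between photosystems. Growth light may well change how much does, and the better-connected leaves would then have their fluxes per reaction centre underestimated more.

To mislead you, though, that bias must survive into the number you compare. The correction multiplies both fluxes from a trace by the same factor, 1 + C, where C measures early curvature. Dividing one by the other cancels it exactly.

Use the ordinary calculation. With fluorescence at 50 µs, 2 ms (FJ) and the maximum (Fm), find VJ = (FJ−F50)/(Fm−F50), and compare 1−VJ between your groups.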